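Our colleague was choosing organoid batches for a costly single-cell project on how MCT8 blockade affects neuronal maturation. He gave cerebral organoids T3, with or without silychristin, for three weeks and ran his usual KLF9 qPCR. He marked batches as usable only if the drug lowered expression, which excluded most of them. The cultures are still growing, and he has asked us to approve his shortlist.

The shortlist may discard successfully inhibited batches. Long silychristin treatment with T3 can elevate KLF9 beyond T3 alone, just as blocking deiodinases can.

He should reselect using medium collected 72 hours after a full replacement, computing 1 − (T3 with tissue / T3 in tissue-free wells). Batches qualify when silychristin clearly reduces this depletion against T3 alone, without tissue loss. Before attributing maturation effects to transport, he should also confirm that the balance of 3,3′-T2 to 3′-T1 resembles the T3-only control. A strong shift towards T2 would point to deiodinase inhibition.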